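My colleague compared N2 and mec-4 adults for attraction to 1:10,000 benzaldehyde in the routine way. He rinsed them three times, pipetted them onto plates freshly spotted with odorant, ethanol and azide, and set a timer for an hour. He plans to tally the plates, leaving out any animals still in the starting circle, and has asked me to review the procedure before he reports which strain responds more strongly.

Repeat the assay, letting both strains spread out before any odorant goes on. Rinsing leaves mec-4 worms clumped for about a quarter of an hour, during which N2 has the fresh gradient to itself. Omitting the starting circle does not help, because mutants that eventually left it still met an aged gradient. That should understate their response and could conceal a real advantage.

Blot the worms at the center of untreated, unseeded plates, wait 15 minutes and check that the clumps are gone. Any extra wait must apply to both strains. Add 1 µL of odorant and 1 µL of ethanol on opposite sides. Hold back the azide, 1 µL of 1 M per spot, for another 5 minutes so that it cannot trap worms before there is an odor.

Keep all plates at 18–22°C for the same time, beyond 2 hours. Score (odor − control)/(odor + control) from paralyzed worms in equal fields, noting the fraction trapped. These intervals rest on experience with one allele, so he should watch how quickly his own strain separates.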